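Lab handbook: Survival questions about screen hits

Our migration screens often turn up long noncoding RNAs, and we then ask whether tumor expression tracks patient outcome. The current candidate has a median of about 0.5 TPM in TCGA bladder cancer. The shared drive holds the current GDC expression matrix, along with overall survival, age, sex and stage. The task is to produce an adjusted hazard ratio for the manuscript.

Most people would fit one Cox model to the matrix already on the drive. At around 1 TPM or less, that can mislead. With so few reads, annotation and read assignment may rival biological variation. Standard quantifications of the same patients can correlate at only about 0.4 and support different survival conclusions. Changing the logarithm or pseudocount cannot help, because patient ranks stay the same.

1. **Download two separately processed quantifications.** UCSC Xena has GDC STAR values as log2(TPM + 1) and legacy RSEM values as log2(normalized count + 1). Do not log them again. Check provenance, because portals may redistribute identical data.
2. **Record the primary source before viewing outcomes.** This keeps the P value from making the choice.
3. **Keep primary tumors present in both.** Match by patient, and by aliquot where possible, so that cohort differences do not confuse the comparison.
4. **Measure agreement.** Calculate Spearman and Pearson correlations and the fraction on the same side of the median, where chance gives about 50%. Poor agreement means the sources are not interchangeable.
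5. **Standardize each source within the matched patients.** Use z = (x − mean)/SD, because their log units are not comparable.
6. **Fit identical Cox models.** Use continuous z, age, sex and stage in exactly the same patients, so that only the expression source changes. If a covariate violates proportional hazards, stratify both models alike.
7. **Report both hazard ratios.** Include intervals, agreement statistics, pipelines and releases so readers can judge stability.

If direction and size are similar, write "robust to the processing tested." If conclusions differ, retain the primary estimate and write "processing-sensitive." Significance in just one source does not prove the estimates differ.

The evidence behind this rule is narrow and identifies neither a firm TPM cutoff nor the more accurate source, so check each candidate. Replication still requires different patients.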